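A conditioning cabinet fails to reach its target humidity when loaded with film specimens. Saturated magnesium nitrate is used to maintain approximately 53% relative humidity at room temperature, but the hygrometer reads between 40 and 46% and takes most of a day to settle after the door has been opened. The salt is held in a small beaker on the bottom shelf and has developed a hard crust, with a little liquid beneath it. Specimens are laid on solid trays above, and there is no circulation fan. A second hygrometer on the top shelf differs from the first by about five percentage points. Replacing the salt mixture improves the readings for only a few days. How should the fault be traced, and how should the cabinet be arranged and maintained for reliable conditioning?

The likeliest fault is too little exposed brine combined with poor circulation. A small, crusted beaker cannot supply moisture as quickly as dry films and door openings remove it, and solid trays obstruct mixing. Leaks and hygrometer error are the next suspects.

First, seal both hygrometers in a small box over fresh magnesium nitrate slurry for 24 hours. They should read 53 to 54% at 20 to 25 °C, so record any offsets.

Replace the beaker with wide glass or plastic trays covering most of the cabinet floor. Use distilled water and excess crystals, with 1 to 2 mm of liquid above them. Fit mesh shelves and a small computer fan, space the specimens apart, and keep the cabinet away from sunlight and heaters.

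Then run it empty overnight. Low corrected readings suggest a leak, especially if taping the door seam helps, in which case replace the gasket. If humidity falls only after loading, the films are absorbing water and need smaller loads or more time.

Stir the slurry weekly and top up with water, since recurrent crusting indicates that it is drying out. Count the conditioning period, usually at least 48 hours, from when humidity recovers, and confirm constant specimen mass. If frequent opening is unavoidable, use a separate gasketed box with its own slurry for each batch.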